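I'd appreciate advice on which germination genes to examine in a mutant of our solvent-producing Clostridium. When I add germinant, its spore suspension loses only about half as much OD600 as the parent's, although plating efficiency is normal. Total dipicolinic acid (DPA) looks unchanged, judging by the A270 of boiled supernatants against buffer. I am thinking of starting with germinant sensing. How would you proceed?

Going straight to sensing genes could mean chasing a germination defect that does not exist. Spores lacking DPA start out less refractile and may lose only half the usual OD600 while germinating. Your assay has not excluded this, because other absorbing compounds can supply a high A270 even without heating. Evidence for that outside Clostridium difficile is lacking, so settle it directly.

First, count spores from about three separate preparations of each strain. Pair every boiled sample with an unboiled one from the same preparation, since the background shifts between harvests. Use about 2 × 10^7 spores in 1 ml, boiled or held at 37°C for an hour. Clear both by centrifugation and subtract the unboiled A270 from the boiled value.

Then quantify DPA in both liquids by terbium fluorescence, exciting at 270 nm and detecting at 545 nm. Include standards in matching buffer and check spike recovery.

If DPA is normal, pursue germination genes. If it is missing, try sporulating with 100 µg/ml DPA, then remeasure both DPA content and the OD600 drop.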